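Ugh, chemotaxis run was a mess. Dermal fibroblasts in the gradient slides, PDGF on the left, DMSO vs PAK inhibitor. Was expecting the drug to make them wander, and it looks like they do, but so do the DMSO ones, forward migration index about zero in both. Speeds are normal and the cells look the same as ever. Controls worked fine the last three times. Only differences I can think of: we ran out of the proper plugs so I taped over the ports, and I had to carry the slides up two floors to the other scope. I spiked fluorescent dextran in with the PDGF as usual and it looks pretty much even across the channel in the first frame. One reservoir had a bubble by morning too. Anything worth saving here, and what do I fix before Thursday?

Your gradient was almost certainly gone before imaging, given the even dextran. Tape seals poorly, so carrying the slides probably mixed the reservoirs, and the bubble fits a leak. Keep the speeds and morphology as data for roughly uniform PDGF, but this run says nothing about steering.

For Thursday:

1. Get proper plugs, borrowing if necessary, or postpone.
2. Equilibrate slides and medium in the incubator overnight to limit bubbles.
3. Carry the slides plugged and level, then add PDGF gently at the scope.
4. Check the dextran once the gradient should have formed, and again at the end. If it's flat at the start, switch to a spare slide.

Rehearse with a dextran-only slide beforehand. If that also goes flat, check your filling technique for flow across the channel.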